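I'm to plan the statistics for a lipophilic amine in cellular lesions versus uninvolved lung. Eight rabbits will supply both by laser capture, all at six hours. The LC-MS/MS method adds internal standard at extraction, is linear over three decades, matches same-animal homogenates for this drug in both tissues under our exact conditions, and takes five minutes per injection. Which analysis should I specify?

Variation in absorption between rabbits is the obvious concern, but each supplies its own comparison. I pause longer over two different tissues being cut and handled ahead of the standard. If they silently lost unequal fractions, perhaps by breakdown or incomplete release, their order could flip, and my statistics would lend confidence to an artefact.

That requires at least one tissue to read low against its homogenate. With this drug and this handling, neither does. The anchoring that calibrators cannot provide is already part of the method.

I'll therefore use the concentrations as measured, with no recovery factors or additional tissue. I'll specify a paired analysis of log concentrations across the eight rabbits, back-transformed to a lesion-to-lung ratio with a 95% interval.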